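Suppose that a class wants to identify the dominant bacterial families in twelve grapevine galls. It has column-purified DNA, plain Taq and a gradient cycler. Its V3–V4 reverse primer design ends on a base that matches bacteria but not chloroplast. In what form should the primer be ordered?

Copying errors are the usual concern, but scattered substitutions seldom change a family assignment. The subtler question is whether a lone discriminating base will survive the reaction. It can be lost when the polymerase has a 3′ exonuclease, which trims mispaired ends. With Q5 or Phusion, chloroplast can thus return unless a phosphorothioate bond links the last two bases.

Plain Taq has no such activity. The mismatch stays in place, where it can nearly eliminate chloroplast reads without blockers, so the class should order an ordinary oligo. Results with mismatch primers vary among laboratories, and the customary pilot against standard primers should confirm suppression. If it does, the class can provisionally expect 30–90% bacterial reads, with mitochondria supplying most of the rest.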